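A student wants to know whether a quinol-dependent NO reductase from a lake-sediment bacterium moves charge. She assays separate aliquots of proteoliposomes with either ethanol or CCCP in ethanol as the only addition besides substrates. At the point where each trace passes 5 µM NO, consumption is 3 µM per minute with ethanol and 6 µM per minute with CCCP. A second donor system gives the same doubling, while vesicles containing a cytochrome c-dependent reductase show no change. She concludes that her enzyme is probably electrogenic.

Question 1. When does this kind of comparison hide charge transfer?

It can do so when valinomycin inhibits the enzyme directly, or when high NO preferentially slows uncoupled vesicles.

Question 2. Does either problem arise here?

Neither does. She used no valinomycin and read both slopes at the same low NO concentration. Any inhibition by CCCP could only have reduced the stimulation she saw.

Question 3. How should she proceed?

She should divide the uncoupled rate by the coupled rate as usual, giving 6/3 = 2 without correction. This supports electrogenicity, though it does not establish proton pumping.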